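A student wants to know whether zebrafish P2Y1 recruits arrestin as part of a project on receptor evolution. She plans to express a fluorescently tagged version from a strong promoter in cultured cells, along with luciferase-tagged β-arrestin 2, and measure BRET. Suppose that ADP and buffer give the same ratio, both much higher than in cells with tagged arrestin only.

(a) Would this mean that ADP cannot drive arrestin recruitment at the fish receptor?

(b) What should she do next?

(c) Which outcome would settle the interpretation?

(a) No. Abundant human P2Y1 in HEK293T cells recruits arrestin before ligand arrives, hiding the ADP response. Her raised baseline makes this a risk to check in the fish receptor.

(b) She should fix the arrestin plasmid and try her usual receptor amount, 10-fold less and 100-fold less. At each, she should read vehicle, ADP and an inverse agonist, alongside arrestin-only cells.

(c) Masking is shown if inverse agonist lowers the high baseline and an ADP response emerges with less receptor. She should then use the level giving the clearest reproducible rise.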